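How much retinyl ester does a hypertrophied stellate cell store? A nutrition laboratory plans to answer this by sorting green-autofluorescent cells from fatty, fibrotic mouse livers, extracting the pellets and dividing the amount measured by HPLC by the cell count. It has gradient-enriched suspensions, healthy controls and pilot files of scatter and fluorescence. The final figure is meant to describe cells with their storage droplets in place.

Green stellate events with the greatest side scatter mostly come out of a sorter opaque and lacking discrete droplets. Despite passing fluorescence purity checks, they may not represent droplet-bearing cells.

Let f be the intact fraction, a the content per intact cell and b the average for all others. The assay returns f × a + (1 − f) × b, so its error relative to a is (1 − f) × (b − a). Since b is unknown, the practical remedy is to raise f. Selecting the most granular events lowers it.

It follows that scatter needs an upper bound. Gate singlets above healthy and dim cells in green, and view side scatter on a linear axis, ideally at 561 nm, to separate medium from high. Test-sort both and score 100–200 cells each by phase contrast and fluorescence, with f equal to cells showing only droplet fluorescence over all counted. Cut where opaque cells start dominating, and extract the medium band that day.

Because f reaches only about 0.5, report the result as a mixture average alongside f. Evidence for the boundary is narrow, so recount every preparation.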